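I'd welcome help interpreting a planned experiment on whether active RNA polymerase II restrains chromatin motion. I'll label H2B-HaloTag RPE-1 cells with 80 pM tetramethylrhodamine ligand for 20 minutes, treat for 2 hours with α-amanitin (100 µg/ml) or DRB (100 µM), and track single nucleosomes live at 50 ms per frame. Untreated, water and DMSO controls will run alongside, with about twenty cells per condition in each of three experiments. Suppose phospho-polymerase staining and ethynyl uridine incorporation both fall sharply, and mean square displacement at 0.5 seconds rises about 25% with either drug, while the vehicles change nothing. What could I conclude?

Sparse H2B-Halo labelling lets you follow individual nucleosomes, and their displacement over half a second reports how tightly the surrounding chromatin is constrained. Your drugs stop polymerase II by different routes. α-Amanitin binds the enzyme and promotes degradation of its largest subunit, whereas DRB inhibits CDK9 and prevents entry into productive elongation. The staining and ethynyl uridine results would confirm that both worked, and their agreement makes a drug-specific side effect unlikely.

Both also stop RNA production, so could they simply be thinning the nucleoplasm or shifting free magnesium? Two hours removes short-lived transcripts, but leaves most cellular RNA and nearly all the protein and chromatin that crowd the nucleus. Bulk crowding should change much too little to explain a 25% rise. Free magnesium is buffered by millimolar ATP and exchanges with the cytoplasm through nuclear pores, and any released from degraded RNA would tend to compact chromatin and slow it. Neither is a persuasive alternative. Local loss of nascent RNA may contribute, but that RNA is part of the transcribing complex you are testing.

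You could conclude that active polymerase II transcription normally restrains local nucleosome motion in living RPE-1 cells, with inhibition raising mean square displacement by about a quarter at 0.5 seconds. Report the effect for each of the three experiments, rather than treating tracks as independent replicates. Tethering of chromatin by transcription complexes is a reasonable model for that restraint.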